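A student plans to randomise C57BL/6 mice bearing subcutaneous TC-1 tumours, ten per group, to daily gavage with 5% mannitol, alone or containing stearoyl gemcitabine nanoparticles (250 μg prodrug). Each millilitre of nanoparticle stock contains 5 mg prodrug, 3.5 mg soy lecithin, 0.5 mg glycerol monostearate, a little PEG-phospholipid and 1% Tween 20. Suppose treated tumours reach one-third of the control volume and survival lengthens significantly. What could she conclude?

Her tumour measurements respond to everything in the gavage, and the mannitol group lacks both the prodrug and its carrier. It is therefore fair to ask whether the lipids and surfactant could slow growth on their own.

The amounts make that unlikely. A 250 μg dose takes 50 μL of stock, which contains 175 μg lecithin, 25 μg glycerol monostearate, about 0.5 mg Tween 20 and a trace of PEG-phospholipid. The first two are digestible food ingredients, and a mouse eats roughly 150 mg of fat daily, hundreds of times more. The Tween comes to about 25 mg/kg, a modest oral excipient dose that is largely broken down in the gut. It might help prodrug absorption, but there is no good reason to expect it to cut a distant tumour's volume by two-thirds. By contrast, she is giving roughly 12 mg/kg daily of a prodrug of a potent cytotoxic agent. If that were inactive, I would expect the two growth curves to nearly overlap.

Tumours can also grow more slowly because treatment makes mice eat less and lose weight. An effect this large would probably require obvious wasting, which routine weights would reveal. Longer survival argues against severe toxicity, although if tumour size triggers euthanasia, survival partly restates the growth result.

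She could conclude that oral stearoyl gemcitabine nanoparticles substantially inhibit TC-1 tumour growth and prolong survival in these mice, with the prodrug very probably responsible. Blank nanoparticles would formally confirm that attribution, but their absence doesn't undermine the result. She could not claim that nanoparticles outperform free prodrug or gemcitabine, since that requires direct comparison.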